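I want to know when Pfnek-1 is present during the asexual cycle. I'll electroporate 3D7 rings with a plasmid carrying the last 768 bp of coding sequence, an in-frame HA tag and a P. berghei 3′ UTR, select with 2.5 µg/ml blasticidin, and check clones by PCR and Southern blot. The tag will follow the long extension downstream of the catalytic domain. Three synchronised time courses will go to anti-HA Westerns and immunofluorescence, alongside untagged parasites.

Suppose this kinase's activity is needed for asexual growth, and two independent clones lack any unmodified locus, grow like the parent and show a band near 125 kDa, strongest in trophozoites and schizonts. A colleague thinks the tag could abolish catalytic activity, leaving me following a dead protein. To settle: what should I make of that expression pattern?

Your colleague's concern is best tested by tracing where the parasite's kinase activity could come from. Blood stages are haploid, and a single crossover leaves one complete, tagged gene plus a promoterless 3′ fragment that lacks the catalytic domain. Your clones have no unmodified locus to supply normal enzyme. Since the activity is required, a tag that abolished it would have prevented you from recovering these clones, yet two grow like the parent. A partial reduction could go unnoticed, but would not make the protein dead. The tag's position, far along the sequence from the catalytic domain, also favours retained function.

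At the protein stage, the tail could be clipped off, releasing active kinase that anti-HA cannot see. To rescue an otherwise dead fusion or distort the timing, that processing would have to be efficient enough to sustain normal growth or be strongly stage-specific. Your band is about the size expected for the full-length protein, and nothing you describe suggests such cleavage. The untagged parasites will show whether the band and staining depend on the tag.

Further upstream, the transcript now carries a P. berghei 3′ UTR, which could alter its stability or translation. However, the native promoter still controls when it is made. Some change in abundance is plausible, but creating a false stage pattern while preserving normal growth is much less so.

I would take the pattern as that of functional Pfnek-1, present most abundantly in trophozoites and schizonts. Those stages contain more total protein than rings, so state whether you loaded equal parasite numbers or equal protein, and use the immunofluorescence to judge whether rings contain a little. The data tell you when the kinase is present, though not when it is switched on, and you do not need a kinase assay to support that conclusion.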